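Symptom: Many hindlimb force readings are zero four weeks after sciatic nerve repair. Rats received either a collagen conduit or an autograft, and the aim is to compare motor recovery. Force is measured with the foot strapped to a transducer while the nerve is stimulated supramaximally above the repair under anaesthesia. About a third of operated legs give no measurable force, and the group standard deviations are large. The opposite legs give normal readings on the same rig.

The standard treatment is to enter zero for every failed trial and compare groups. Its weakness appears in tasks that need cooperation, such as the Rotarod, where an animal that does not try gets the same zero as one that cannot perform. Those tasks need a separate record of attempts.

That weakness does not apply to this measurement. The rats are anaesthetised and the stimulator drives the contraction, so willingness plays no part. Normal readings from the opposite legs also show that the rig works. A zero means that stimulation produced no detectable force, which is plausible this early in reinnervation.

Action: Keep the zeros and proceed with the ordinary comparison. Express each operated leg's force as a percentage of the opposite leg's, plot every animal, and report the group difference with a confidence interval. A permutation test is suitable if many values are tied at zero. Do not add attempt codes or treat these readings as missing. Excluding them would remove the poorest repairs and make recovery look better than it is.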